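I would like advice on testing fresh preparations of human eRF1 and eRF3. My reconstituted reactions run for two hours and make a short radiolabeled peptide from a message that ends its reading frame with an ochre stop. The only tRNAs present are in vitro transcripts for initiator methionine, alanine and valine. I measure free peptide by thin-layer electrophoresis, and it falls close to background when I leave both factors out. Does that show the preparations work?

It does, provided the difference repeats. The thing to ask of any long omission experiment is whether some tRNA in the tube could misread the stop. With a full pool, that apparently lets ribosomes carry on, leaving reporter activity high and making longer, RNase-resistant products the better evidence. None of your three tRNAs is a near match for an ochre codon. Your ribosomes should therefore wait there with the peptide still attached, and the loss of free peptide means what you think it means.

Run independent reactions with both factors, with neither, and with a trusted older batch if you have one. Include a tube without mRNA for background. Quantify the free peptide spot, subtract that background, and report the means and their uncertainty. Earlier samples will help you compare batches, because a two-hour endpoint can conceal a slow preparation.

Labs do not all see the same dependence, so confirm yours by adding the factors back to an omission reaction and checking that free peptide appears.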